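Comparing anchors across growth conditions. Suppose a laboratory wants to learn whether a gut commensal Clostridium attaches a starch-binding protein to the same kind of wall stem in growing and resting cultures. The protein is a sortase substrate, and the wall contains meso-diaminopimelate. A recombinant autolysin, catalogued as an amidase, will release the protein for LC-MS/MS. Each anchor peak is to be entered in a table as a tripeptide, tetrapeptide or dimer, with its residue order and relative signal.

Establish each peak's residue order before naming it. A tetrapeptide that has lost its first alanine has the formula of an untrimmed tripeptide, so sorting by mass can put an anchor in the wrong row.

Such trimming occurs when protein is released from intact C. difficile by the catalytic domain of CD27L, a presumed amidase. The stems begin at D-Glu, and the strongest carries its alanine at the C terminus. The evidence covers one overexpressed, tagged protein in one strain, and a different organism and enzyme must be checked directly.

List monomers and dimers with and without L-Ala, retain sugar-bearing candidates, and add each to the peptide ending at the sorting-motif threonine. Fragment the matches from both cultures, accepting only concordant ions that protein residues cannot explain.

For an addition of 372.164 Da, a 129.043 Da loss that leaves y ions at +243.122 Da places Glu first, and an accompanying 89.05 Da loss supports a terminal alanine. Enter the stem as trimmed when both appear. Enter it as an untrimmed tripeptide only when the predicted losses of 71.037 or 200.080 Da appear instead. In all other cases, tabulate it by composition with the order unresolved.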